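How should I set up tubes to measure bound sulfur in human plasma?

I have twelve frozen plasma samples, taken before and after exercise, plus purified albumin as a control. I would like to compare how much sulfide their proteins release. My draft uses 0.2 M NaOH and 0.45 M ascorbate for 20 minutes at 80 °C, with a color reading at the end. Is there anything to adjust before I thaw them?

**Best answer:** Yes, delete the ascorbate. It sounds as though it should help, but at that concentration and temperature in NaOH it strongly suppresses the yield from albumin, your main plasma protein. The cause is unsettled. Base is sufficient for release.

Dilute the plasma to about 0.5 mg protein per 50 µL. To that volume add 0.4 M trisodium phosphate (100 µL), which is less erratic than NaOH, then 0.5 M SDS (50 µL) and 10% zinc acetate (15 µL). Only then should you cap and heat.

Twenty minutes is also too brief to rely on. Shake for 45 minutes at 95 °C, or, if you stay at 80 °C, try an hour and check whether longer gives more. Spin, rinse the pellet three times and run your methylene blue reaction on it.

Your albumin should come out around 270 µmol/g. Spike some into plasma too, where recovery may be slightly lower. The values let you compare alkali-labile sulfur across your pairs, but they aren't absolute polysulfide contents.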